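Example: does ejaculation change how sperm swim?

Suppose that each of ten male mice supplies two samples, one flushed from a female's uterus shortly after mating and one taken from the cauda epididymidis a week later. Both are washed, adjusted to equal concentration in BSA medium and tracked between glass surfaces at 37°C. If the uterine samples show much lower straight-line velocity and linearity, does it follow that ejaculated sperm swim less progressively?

Variation between animals is no objection, because each male is his own control. Notice instead that two differently conditioned populations face the same wall. Identical handling does not guarantee equal freedom to move, and whichever population adheres more will seem to travel less.

In this design, that is likely to be the uterine sample, whose surface is probably modified by accessory gland secretions. Washing cannot be assumed to undo this. Its tethered cells would keep beating and be tracked, producing the supposed result even if free swimming were identical.

The conclusion therefore does not follow. In albumin, fewer than one in ten epididymal sperm stick to glass by the head, whereas around three in four fresh ejaculated sperm do, although these estimates rest on little data. Both samples should be filmed on a surface shown to release the ejaculated ones. Coat slide and coverslip with 0.5–1% agarose, dry and rehydrate the film, and test it against uncoated glass with a fresh uterine sample. Require attachment of roughly 10% or less and unimpaired tails. Then compare unattached tracks, stating the attached fraction for every sample.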